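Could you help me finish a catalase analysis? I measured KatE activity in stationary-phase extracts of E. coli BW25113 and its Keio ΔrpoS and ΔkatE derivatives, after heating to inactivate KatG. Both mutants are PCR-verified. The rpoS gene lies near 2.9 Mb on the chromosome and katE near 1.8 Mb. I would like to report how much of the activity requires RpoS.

Use the ordinary comparison. A library knockout can fake dependence when the deleted DNA extends into the target gene or its promoter, which is why adjacent genes call for mapping the deletion from its construction primers and rebuilding if necessary. Yours are about a megabase apart, so removing rpoS cannot have clipped katE.

Normalize to protein, check that the heated background is small, and calculate (parent − ΔrpoS) / (parent − ΔkatE). Report that as the RpoS-dependent fraction, with uncertainty from independent cultures. Your existing strains will do.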